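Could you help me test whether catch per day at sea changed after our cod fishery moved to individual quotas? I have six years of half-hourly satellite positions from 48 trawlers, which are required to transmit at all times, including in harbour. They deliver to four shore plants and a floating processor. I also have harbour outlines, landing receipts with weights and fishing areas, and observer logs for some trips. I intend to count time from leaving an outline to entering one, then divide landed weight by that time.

Your catch rates depend on getting the trips right first. Units fall silent in harbour despite the rule, and roughly one trip in eight can lack an in-port record at one end. Outlines then mistime trips or join two together, which can more than halve an apparent catch rate. Flagging gaps leaves those trips unresolved, so reconstruct them.

1. Remove positions implying more than 14 knots. Tabulate gaps by location and year, since a change in reporting could mimic a quota effect. If gaps near ports are negligible, your outlines suffice.

2. Give each port and the processor a zone. Start at 10 nautical miles, shrink it wherever boats fish or pass through, and mark provisional boundaries at crossings.

3. Search for hidden calls, because these cause the largest errors. Calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are distances to port before and after the gap and v is transit speed. Split when a boat vanishes inbound, returns outbound and has spare time for a stop. At exposed ports, also use speed to distinguish stopping from passing. Tune thresholds for each port against known trips.

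4. Match receipts by vessel, dates and fishing area. If the listed port requires an impossible speed, use the port nearest the last position.

5. Extend trips to the dock. For small zones, add distance divided by speed. For large zones, add the mean dock-to-boundary time from gap-free tracks, by port and direction. A 10-mile zone otherwise loses about an hour and a half at each end.

6. Drop fragments of about four records or fewer.

7. Compare durations with observer logs, allowing about an hour. Plot disagreements, since observers also make mistakes, and inspect long trips, especially those with gaps over four hours.

Then divide landed weight by reconstructed days at sea and compare the periods. The gain over outlines alone is not well established, so check both against your observers.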